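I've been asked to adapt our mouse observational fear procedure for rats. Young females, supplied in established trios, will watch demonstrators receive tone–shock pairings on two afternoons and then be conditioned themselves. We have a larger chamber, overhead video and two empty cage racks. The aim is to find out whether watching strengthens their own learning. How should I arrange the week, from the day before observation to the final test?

The chamber settings are easy to specify, but most of this week happens outside the chamber, and that part is still blank. Conditions during a wait can set an animal's state long after the wait ends. I remember that a cancer line grown for several days in low serum can barely form colonies afterwards, even in agar with full serum. That effect is unexplained.

For my rats, the corresponding background is their home cage. I could spread them over the empty racks to make them keener on the demonstrators, but if that depressed learning, I might wrongly decide that the procedure doesn't transfer.

For rats this is only a suspicion. What prompts it is limited evidence that C57BL/6J mice isolated from 24 hours before observation acquire fear less well, through an unknown mechanism. Before adopting any isolation, I would compare grouped and isolated rats, each with tone-only controls, and test them together. A smaller observation boost in the isolated rats would confirm the cost. Meanwhile, the trios will stay intact before and between sessions, parting only for procedures and a hold of about 15 minutes before conditioning.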